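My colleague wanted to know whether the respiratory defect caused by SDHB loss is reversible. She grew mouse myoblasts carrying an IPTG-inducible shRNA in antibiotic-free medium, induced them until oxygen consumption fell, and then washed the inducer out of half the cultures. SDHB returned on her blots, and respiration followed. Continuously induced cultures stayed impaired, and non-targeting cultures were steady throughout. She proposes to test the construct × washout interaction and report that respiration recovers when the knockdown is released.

Her plan is sound. Washout becomes hard to interpret when the inducer itself stresses the system under study. Doxycycline inhibits mitochondrial translation, so it may harm cells lacking a mitochondrial protein while sparing controls. Removing it could then improve respiration regardless of whether the protein returned. That situation calls for an shRNA-resistant transgene, expressed at near-normal levels while the drug continues. Even there, support is limited and differs among laboratories, so anyone using doxycycline should check its effect on cells depleted by another route.

She induced with IPTG, however, which is not a mitochondrial translation inhibitor, and her medium contained no antibiotics. Her washout releases the knockdown without also lifting that stress, so she has no need to rebuild the experiment around continued induction.

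She should normalize oxygen consumption to cell number, treat independent experiments as the replicates, and fit construct, washout and their interaction. She can then report the effect and its confidence interval beside the SDHB time course. If the interaction supports the pattern she sees, her conclusion stands as written.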